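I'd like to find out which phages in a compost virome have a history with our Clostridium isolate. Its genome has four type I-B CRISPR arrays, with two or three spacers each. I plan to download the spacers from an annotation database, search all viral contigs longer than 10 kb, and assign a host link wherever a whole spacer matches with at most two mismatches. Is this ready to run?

Your queries were cut out by a program that had very few examples from which to learn where to cut. When a boundary is estimated from a handful of imperfect copies, part of a constant element can be left on the variable piece beside it. Every piece gets the same error, so the output looks tidy.

Here the constant element is the repeat. Each array has only three or four copies, and the outer two are often degenerate, which probably leads array finders to shorten the consensus. The omitted bases are then listed as spacer, although the phage never supplied them. About three in four will mismatch, so eight stray bases would cost a perfect target about six mismatches. You would discard real host links and might decide that your isolate has no history with these phages.

How often this happens is unknown, but you should compare the spacers with one another before comparing them with the virome. Retrieve the arrays with their surrounding DNA, group them by repeat family and put them in the same orientation. Stack the distinct spacers by their 5′ ends, then by their 3′ ends, and calculate the frequency of the commonest base in each column. Several consecutive, nearly invariant terminal columns suggest repeat sequence, whereas one conserved base is no reason to trim. Cut where conservation collapses, return the block to the adjoining repeat, and confirm that the internal repeats agree. Then apply your two-mismatch limit to the corrected spacers.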